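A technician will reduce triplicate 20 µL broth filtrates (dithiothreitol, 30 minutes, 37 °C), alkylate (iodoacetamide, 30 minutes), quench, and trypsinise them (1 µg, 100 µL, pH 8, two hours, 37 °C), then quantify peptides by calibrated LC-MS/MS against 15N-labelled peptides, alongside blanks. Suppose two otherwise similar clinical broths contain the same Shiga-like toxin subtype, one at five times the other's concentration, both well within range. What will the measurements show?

The measured light-to-heavy ratio depends on the amount of toxin and the fraction converted to the monitored peptides. Labelled peptides correct for ionisation differences, but cannot correct for incomplete digestion.

The short preparation could leave some toxin uncleaved, particularly the compact B-subunit pentamer, since no denaturant is specified. Reduction and alkylation help by permanently opening its disulfides, and 1 µg of trypsin is a reasonable amount for 20 µL of filtrate. To distort the comparison, however, the fraction released must differ between broths. Toxin is a trace substrate, far below the concentration that would saturate trypsin, so its cleavage is approximately first order. The same subtype in similar broths should therefore yield the same fraction. Even if only half were released in each, the fivefold difference would survive.

The measurements should show the same subtype-specific peptides in both broths, with about five times as much in the stronger one and only background in the blanks. Absolute toxin concentrations could read low, which a digestion time course or intact-protein recovery check would assess, but the ratio should remain close to 5:1.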